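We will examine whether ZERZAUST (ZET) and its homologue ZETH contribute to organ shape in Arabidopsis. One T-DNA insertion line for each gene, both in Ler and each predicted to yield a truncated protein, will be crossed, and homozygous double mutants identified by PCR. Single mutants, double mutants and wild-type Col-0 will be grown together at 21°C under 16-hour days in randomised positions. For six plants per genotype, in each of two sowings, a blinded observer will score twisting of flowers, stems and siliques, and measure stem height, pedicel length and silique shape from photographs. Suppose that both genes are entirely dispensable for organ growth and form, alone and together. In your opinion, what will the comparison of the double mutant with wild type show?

Let's follow the genomes from the seed packets to the measurements. Both insertions start in Ler, so crossing them and selfing gives a double mutant that is still Ler. PCR confirms the two insertions but says nothing about the rest of the genome. Since we are supposing that both genes are dispensable, it makes no difference whether the truncated proteins retain any activity.

Could unrelated mutations travel with the insertions? T-DNA lines can carry them, and linked ones may survive the cross. However, one would have to be homozygous in our plants and visibly affect these particular organs. That is possible but fairly unlikely, and it would usually also show in a parental line.

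Something else comes through the cross with certainty. Ler, Landsberg erecta, carries a loss-of-function erecta allele, whereas our Col-0 control has functional ERECTA. Both parents contribute that allele, so it cannot segregate away. It produces shorter stems, compact inflorescences, short pedicels and shorter, wider, blunt siliques. These effects are obvious by eye and fall on the very traits we are measuring, with other accession differences added on top. Randomised growth and blinded photography will record them faithfully, so our final difference contains the accession effect even when the two genes contribute nothing. Twisting is the exception, because Ler does not normally have twisted organs.

We should therefore expect the double mutant to differ clearly from Col-0 in both sowings, with shorter stems, shorter pedicels and stubbier siliques, but no extra twisting. Both single mutants should look much like the double, which is our clue that the background is responsible. To test ZET and ZETH, we need the parental Ler as wild type, ideally alongside wild-type siblings from the cross. Against those controls, the double mutant should look normal.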